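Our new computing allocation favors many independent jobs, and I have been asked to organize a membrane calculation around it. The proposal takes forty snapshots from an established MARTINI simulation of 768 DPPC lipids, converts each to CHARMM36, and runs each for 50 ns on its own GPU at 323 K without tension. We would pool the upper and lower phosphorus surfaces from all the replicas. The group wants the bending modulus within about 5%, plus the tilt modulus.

Forty copies of one box all contain the same wavevectors, so I have to settle the width before dividing up the time.

What I can use is motion common to both leaflets, which disappears at the decoupling wavevector qd. The parent model has qd ≈ 1.1 nm⁻¹, but after conversion it will be about 0.82. Staying below 0.9qd gives me a ceiling of 0.74 nm⁻¹.

With N = 768 lipids at a = 0.63 nm² each, I get L = √(Na/2) ≈ 15.6 nm. Integer pairs in q = (2π/L)√(i² + j²) give 0.40, 0.57, 0.81 and 0.90 nm⁻¹. All four suit MARTINI, but I keep just two, and I need more than three to fit three parameters. I will ask for 1,800 lipids, which restores four, and accept nothing under 1,500.

The short jobs worry me too. Long atomistic waves relax slowly, so brief replicas may retain their coarse-grained starting amplitudes. Even a continuous run of several hundred nanoseconds is likely to miss 5%. I will use fewer, much longer replicas and discard their initial relaxation.

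Within each replica I will Fourier transform the two surfaces and accumulate C(q) = Re⟨h₊(q)h₋(q)*⟩. The pooled spectrum goes into

L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴].

I must estimate qd along with bending, κ, and tilt, κθ. Then I will revise the ceiling and widen the box if I am left with three magnitudes or fewer. The recommended size has only a slim basis, so this check stays in.

My errors will come from differences between equal-length wavevectors and from refitting over different ranges. I expect κθ and qd to compensate for each other, because qd is close to √(κθ/κ) here. I should land around 26 kT for bending and 60 mN/m for tilt. Reproducing the parent model would not reassure me, since it is slightly stiffer in bending and about twice as stiff in tilt.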